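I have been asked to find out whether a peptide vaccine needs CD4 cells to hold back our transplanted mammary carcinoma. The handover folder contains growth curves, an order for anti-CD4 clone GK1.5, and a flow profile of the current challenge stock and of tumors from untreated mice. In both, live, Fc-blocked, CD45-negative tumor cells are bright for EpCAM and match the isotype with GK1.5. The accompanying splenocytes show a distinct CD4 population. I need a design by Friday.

My one reason to hesitate would be a tumor that carries CD4 itself. The antibody could then slow its growth directly and cover up any protection lost with the host cells. But the folder settles that. The cells I will inject are negative with the very clone I will use, they stay negative in mice, and the splenocytes show that the stain worked. I can run a standard depletion.

I will give vaccine or control injections, then split each arm between GK1.5 and isotype. Antibody will start after priming and shortly before challenge. I will follow blood CD4 cells with a noncompeting clone and adjust the dosing to keep them depleted.

For each antibody, I will subtract the vaccinated group's mean log tumor volume from that of its controls. That gives protection, and the isotype value minus the GK1.5 value gives the CD4 contribution. I also need the depleted controls to grow tumors comfortably above the detection limit. If protection falls, I will report that CD4 cells contribute to it.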